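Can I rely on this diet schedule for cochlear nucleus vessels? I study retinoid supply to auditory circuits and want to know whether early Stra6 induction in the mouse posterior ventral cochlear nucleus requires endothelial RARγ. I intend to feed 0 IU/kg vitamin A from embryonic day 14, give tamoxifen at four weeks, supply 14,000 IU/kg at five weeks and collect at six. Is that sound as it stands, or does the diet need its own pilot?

Best answer: Yes, it is sound, and you can skip the diet pilot. In those vessels, a week of refeeding brings wild-type Stra6 back to roughly the continuously supplemented level, while endothelial RARγ knockouts show hardly any. Deleting on ordinary chow gives only a moderate drop even five to seven weeks on, which is easily mistaken for receptor independence.

The order matters most, because the receptor must be gone before vitamin A arrives. Keep the diet at zero through weaning, too. At 2,400 IU/kg, Stra6 stays strong.

Inject knockouts and Cre-negative littermates alike with 2 mg tamoxifen intraperitoneally on three consecutive days, and leave some of each depleted to the end. Score the percentage of CD31-positive vessel length carrying Stra6, then compare refed minus depleted values between genotypes. Expect the difference mainly in strong staining.

You would need more work to claim anything about maintenance, or to credit residual staining to a second receptor. Your question concerns the first week of induction, so set up the matings as planned.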